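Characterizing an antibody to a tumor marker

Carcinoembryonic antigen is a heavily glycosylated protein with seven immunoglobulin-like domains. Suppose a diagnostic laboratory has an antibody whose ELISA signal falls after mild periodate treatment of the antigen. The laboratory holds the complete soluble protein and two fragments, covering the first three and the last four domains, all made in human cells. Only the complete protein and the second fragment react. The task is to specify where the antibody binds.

Begin with all seven domains, including the three from the unreactive fragment. Following only positive fragments assumes that a large piece displays every epitope its parts display. Yet a domain can bind strongly when its parent does not, even with an identical expression host. Altered exposure and altered glycan processing are possible, unproven explanations. The pattern is known from few antibodies, so only direct testing shows whether it applies.

1. Titrate the antibody, in its original isotype, against the complete protein, both fragments and every domain in parallel. Buy stock domains before commissioning others. Where possible, use two control antibodies per domain, because each vouches only for its own epitope.

2. Compare untreated antigen with mock-incubated, PNGase F-treated and denatured, reduced samples. Binding that withstands unfolding but declines on digestion implicates glycans. Leftover signal may mean incomplete digestion.

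3. Compare ordinary antigen with antigen from GnTI-deficient cells, which make no complex glycans, and confirm that the latter is lighter. A weaker signal indicates a need for processed glycans.

4. In each reactive domain, eliminate every N-linked site in turn, whatever glycan it carries. Calculate the mutant's area under the titration curve divided by the wild-type area. Values clearly below one mark candidate contacts, while values above one may reflect lost shielding. Verify the candidates' glycan class with site-specific mass spectrometry.

5. Introduce the candidate mutations, separately and jointly, into the complete soluble antigen, and also delete the region. This step is decisive because a fragment can bind through sugars that are dispensable in the whole molecule. If nothing changes, the contact may be incidental or other sites may compensate.

Pending confirmation, report binding to the isolated domain and a probable glycan contact. Binding to native antigen needs its own check, as tumor glycans may differ.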